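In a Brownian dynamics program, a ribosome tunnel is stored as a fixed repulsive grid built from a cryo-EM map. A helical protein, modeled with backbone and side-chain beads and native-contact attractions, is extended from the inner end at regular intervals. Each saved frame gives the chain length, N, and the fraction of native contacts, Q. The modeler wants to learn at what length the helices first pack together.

Most people would first pick an interval just long enough for a helix to form, assuming that any remaining error lowers Q.

Consider, however, how each frame arises. With interval τ, residues enter at rate 1/τ, while diffusion clears the tunnel over a time T, roughly the escape time after release. About T/τ residues therefore arrive per clearing time. When this ratio is large, beads can accumulate. Since Q counts native pairs within a cutoff distance, compression can raise it, even if true folding follows release.

Once both transport and local folding keep up, lengthening τ should change little. The working condition is therefore:

mean Q(N, τ) ≈ mean Q(N, 10τ) at every N.

Measure T and start with τ not far below it. Estimate both sides, with uncertainties, from 30 to 50 independent runs each, and accept the shortest τ that passes. If the faster side is higher, lengthen τ and retest.

Direct evidence for accumulation is lacking, and this argument supplies no universal threshold. Count tunnel beads at equal N to check it, and retest after changing friction or geometry.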